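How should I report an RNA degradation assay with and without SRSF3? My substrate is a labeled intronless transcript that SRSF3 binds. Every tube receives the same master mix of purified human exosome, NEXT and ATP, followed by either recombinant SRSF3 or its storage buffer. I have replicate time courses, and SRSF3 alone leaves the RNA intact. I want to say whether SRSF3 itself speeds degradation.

A rushed answer might blame slower decay without SRSF3 on a shortage of NEXT, and that would be wrong here. That concern arises in HeLa knockdowns, where cells losing SRSF3 also lose RBM7, ZCCHC8 and MTR4. Your master mix supplies equal machinery to every tube.

Go ahead and quantify intact RNA, normalize to time zero, and compare fitted decay rates across replicates. If decay is reproducibly faster with SRSF3, report that it stimulates degradation in this purified system. You need no extra blots for partner loss.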